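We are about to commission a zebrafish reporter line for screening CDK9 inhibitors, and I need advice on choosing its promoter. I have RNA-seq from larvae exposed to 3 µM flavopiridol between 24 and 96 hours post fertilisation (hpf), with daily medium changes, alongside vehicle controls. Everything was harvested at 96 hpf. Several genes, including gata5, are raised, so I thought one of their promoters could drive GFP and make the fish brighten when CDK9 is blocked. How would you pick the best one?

First find out what those genes do while CDK9 is demonstrably inhibited. By 96 hpf, its target, Ser2 of RNA polymerase II, can be normally phosphorylated again despite medium changes. A gene that is high then may have dropped at first, so your line could end up reporting adaptation.

1. Repeat the exposure, collecting treated and vehicle siblings at about 27, 48, 72 and 96 hpf. Take RNA and protein each time. The first collection matters most, because it leaves the least time for compensation.

2. Blot for phospho-Ser2, Cdk9 and a loading control. Add total polymerase II if you have a working antibody. Without it, less phosphorylation and less polymerase look alike.

3. At each age, calculate R = normalised phospho-Ser2 in treated fish ÷ normalised phospho-Ser2 in controls. If R drops and then approaches one, suspect adaptation. Accumulating Cdk9 supports that reading, but it is not seen in every system.

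4. Rank your candidates by their response in the earliest samples with R clearly below one. For a reporter that brightens, you need a gene that is already rising there. Reject genes that fall and later overshoot, even if R remains low. In human cancer cells given other CDK inhibitors, a transcript can bounce back within a day without phosphorylation recovering.

5. Confirm the direction by reducing Cdk9 genetically, since flavopiridol has other targets. Measure the remaining protein. A morpholino can remove most of the mRNA yet leave most of the protein, making a negative result uninformative.

The evidence for recovery in fish is thin and rests on whole larvae. It does not establish that recovery causes the overshoot, so check the timing in the tissue you intend to image.

Hold the order until then. Your present data show a response to prolonged exposure, which may be compensatory and may have been measured after kinase activity returned.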